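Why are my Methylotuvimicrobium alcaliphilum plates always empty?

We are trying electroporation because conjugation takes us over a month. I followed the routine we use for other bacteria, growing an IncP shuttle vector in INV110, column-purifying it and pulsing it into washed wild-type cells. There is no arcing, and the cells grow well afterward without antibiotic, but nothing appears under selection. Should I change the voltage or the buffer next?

Prepare your plasmid again in Dam⁺ Dcm⁺ E. coli, such as TOP10 or DH10B, before changing either. INV110 makes DNA without those methylation marks. That helps in many bacteria, but it can abolish transformation in yours, perhaps by leaving sites open to a nuclease. Avoid JM110 too, along with BL21, which has Dam but no Dcm.

Pulse the new DNA beside a known replicating vector from the same host and a no-DNA blank. Start with overnight antibiotic-free recovery, and confirm colonies by PCR. Then keep the DNA source constant while you vary buffer, voltage and recovery time, comparing colonies / (micrograms of DNA × fraction plated) across about three attempts.

Should yields stay low, the wild type's own plasmid may be interfering with your IncP vector. Going back to conjugation may not fix that. Try a cured strain, bearing in mind that its advantage for electroporation is inferred from conjugation.

This host advice has a narrow evidence base, so include your old DNA once as a check. Do not assume that it carries over to other methanotrophs.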